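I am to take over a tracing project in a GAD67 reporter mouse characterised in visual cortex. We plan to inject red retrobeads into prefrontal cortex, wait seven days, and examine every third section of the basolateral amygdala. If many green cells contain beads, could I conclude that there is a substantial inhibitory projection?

The word "inhibitory" would rest on one marker, outside the region where it was checked. Among new neighbours, a marker can turn out to be shared. The supposedly neuronal synapsin promoter can label hair cells in newborn gerbil ears, possibly through high vector dose.

Amygdala principal neurons project heavily to prefrontal cortex, so even a few green ones could create a false inhibitory pathway.

In a GAD65-EGFP line selective for cortical interneurons, about a third of green basolateral amygdala cells appear to be principal neurons, and no one knows why. Mine is another line, so I have only grounds to check. I'll measure CaMKII overlap in several mice, then probe the bead-containing green cells for Slc17a7 and Gad1. I'll call only those with Gad1 and without Slc17a7 inhibitory, and list excitatory and unresolved cells separately.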